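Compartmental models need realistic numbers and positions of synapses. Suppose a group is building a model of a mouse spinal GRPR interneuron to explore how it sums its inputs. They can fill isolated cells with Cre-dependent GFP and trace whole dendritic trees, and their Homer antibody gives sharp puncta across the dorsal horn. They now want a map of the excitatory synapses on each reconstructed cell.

Build the map from Cre-dependent viral PSD95-tagRFP, co-injected with the fill. Homer is faint or undetectable at many synapses on GRPR neurons, even with well-stained neighbours and undiminished Homer1 mRNA, so it would give the model too few inputs. Reconstruct sparsely labelled cells carrying both constructs, and record every red punctum within their spines and shafts. The tag may miss some sites, and overexpression can change synapse number. Before using the map, check that most spines hold a punctum, that puncta adjoin glutamatergic boutons, and that spine density resembles that of cells given GFP alone.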